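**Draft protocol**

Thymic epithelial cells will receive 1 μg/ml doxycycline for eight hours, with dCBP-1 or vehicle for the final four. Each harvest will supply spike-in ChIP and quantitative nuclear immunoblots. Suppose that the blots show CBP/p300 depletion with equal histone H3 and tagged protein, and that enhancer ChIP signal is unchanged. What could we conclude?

**Comments**

Treating the cells that make your detected protein invites confusion between its supply and its behaviour. CBP/p300 degradation can raise inducible transgene expression, potentially hiding weaker binding in a way that spike-ins cannot correct. That would call for separate inducer titrations.

Masking requires extra protein, however, and your supposed result has equal nuclear amounts in the very harvest used for ChIP. The shared dose is therefore sound.

1. Keep 1 μg/ml doxycycline in both arms.
2. Compare normalised signal at cofactor-rich sites, and separately at cofactor-poor sites.
3. If signal persists, conclude that CBP/p300 is largely dispensable for maintaining occupancy over those four hours.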